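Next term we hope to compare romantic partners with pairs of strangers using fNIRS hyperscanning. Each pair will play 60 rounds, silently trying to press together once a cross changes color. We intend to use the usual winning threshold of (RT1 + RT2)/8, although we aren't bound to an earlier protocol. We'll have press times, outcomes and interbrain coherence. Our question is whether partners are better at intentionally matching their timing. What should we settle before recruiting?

Settle whether the game rewards the behavior you care about. Left to choose, couples commonly race, and racing wins somewhat more than half the time. Deliberate waiting wins even more, while raising the threshold whether or not gaps shrink. Your groups could differ in wins merely by choosing different speeds.

The picture varies from lab to lab, so pilot both groups. View RT distributions and raw gaps beside outcomes, and count how many pairs race and how often they win.

Should racing prove common and successful, try requiring |RT1 − RT2| < (A1 + A2)/8, where A = (exp(RT) − 1)/2.5 for RTs under 1.6 s and A = RT otherwise, all in seconds. Provide 5 s for planning and a 6 s timeout, and penalize premature and missed presses. Announce that fast responding makes the task harder, without revealing the formula or breakpoint.

This has been used with men in dual fMRI, and its effects on racing, coordination and coherence remain open. Pilot it again with your own groups if you need it. If you don't, recruit under the usual rule and report racing frequency, gaps and RTs.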